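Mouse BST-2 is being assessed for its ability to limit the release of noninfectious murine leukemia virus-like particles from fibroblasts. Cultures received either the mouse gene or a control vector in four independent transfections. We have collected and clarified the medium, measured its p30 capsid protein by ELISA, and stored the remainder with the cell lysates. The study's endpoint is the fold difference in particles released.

Use pelleted p30 as the primary measure, and regard the clarified-medium ratio as a probable lower bound. The ELISA counts capsid protein whether or not it is inside a particle. Once particles are tethered, free protein may account for most of what remains in the medium, however reproducible the transfections are. With HIV-1 p24, a difference of 5–8-fold can mean something like 20–40-fold in pellets. Reports are mixed, and those sizes may not carry over to mouse cells, so establish the gap directly.

1. Retain part of every sample as input. Spin matched volumes of the rest at 23,000 g for three hours, keeping both pellet and supernatant.
2. Determine p30 in all three, and convert to nanograms using the corresponding volumes. Accept a sample only if its fractions account for the input within assay error. The BST-2 pellets may be very small, and losing them would overstate restriction.
3. Tabulate the pelletable share, f = pellet p30 / input p30, for each culture.
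4. Within each transfection, divide control pellet p30 by BST-2 pellet p30. This equals the medium ratio × f(control) / f(BST-2). Adjust for lysate Gag and report the result as the endpoint.
5. Verify it on an anti-p30 immunoblot by diluting the control pellet stepwise until the capsid bands match. Compare uncleaved Gag as well, since the ELISA may largely miss it.

If the pelletable shares are alike, clarified medium will serve for further work under these conditions. If fractionation fails, give only the fold change in supernatant p30, adding that the particle effect is probably at least that large and possibly several times larger. Derive no retention percentage from it. State in the report that pellet p30 represents particle number only if both groups package comparable amounts of Gag per particle.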